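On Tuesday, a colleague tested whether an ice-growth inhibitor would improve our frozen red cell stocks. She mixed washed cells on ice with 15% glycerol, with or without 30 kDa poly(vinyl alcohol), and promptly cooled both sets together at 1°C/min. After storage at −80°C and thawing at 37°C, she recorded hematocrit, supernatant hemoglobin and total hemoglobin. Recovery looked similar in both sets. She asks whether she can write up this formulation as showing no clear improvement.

Her handling was appropriate, and she can analyze the comparison as it stands.

Mixing cold and freezing promptly would concern me with a small molecule such as β-PMP-Glc. That compound needs several minutes with the cells at room temperature and can otherwise do worse than glycerol alone, possibly because it must enter the cells or interact with their membranes. Her additive, however, is a 30 kDa polymer. It stays outside the cells and acts on the ice there, so it is in place as soon as the suspension is mixed. Both sets also had the same glycerol exposure. There is no reason to request a series of warm incubations.

For each tube, she should calculate percent integrity as 100 × [1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin], entering hematocrit as a fraction. She should then subtract the matched control and report the mean difference with its confidence interval. If that agrees with her first impression, she can report no clear improvement at this polymer concentration and cooling rate.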